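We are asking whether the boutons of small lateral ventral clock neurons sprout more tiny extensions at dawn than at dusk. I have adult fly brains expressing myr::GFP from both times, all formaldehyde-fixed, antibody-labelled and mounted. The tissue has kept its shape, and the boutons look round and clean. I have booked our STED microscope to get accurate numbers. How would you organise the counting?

Those clean boutons have been through formaldehyde. In life they carry numerous slender filopodia, which vanish on fixation while the tissue keeps its shape, and STED cannot resolve what has gone. Start again with new flies at dawn and dusk. Dissect each brain into saline and record its own fluorescence straight away, unfixed, with fast, low-power stacks, taking roughly 15 minutes as a provisional limit. Count filopodia on coded images and compare values per brain. Use one reporter stock and one temperature throughout, since either a membrane tag or temperature may alter how terminals remodel.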